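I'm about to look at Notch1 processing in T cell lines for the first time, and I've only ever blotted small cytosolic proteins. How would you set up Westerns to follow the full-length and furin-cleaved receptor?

I'd use an antibody against the Notch1 intracellular domain, which shows both the roughly 300 kDa precursor and the 120 kDa furin-generated transmembrane subunit in one lane. Expect the precursor to be much fainter. Antibodies sold as "cleaved Notch1" (Val1744) detect the gamma-secretase product, so they report activation instead.

Harvest about five million cells and wash in cold PBS without EDTA, because calcium chelation separates the heterodimer and activates the receptor. Lyse in 100 to 150 µl RIPA with protease inhibitors for 30 minutes on ice, then clear. Heat in reducing LDS buffer at 70°C for 10 minutes, since boiling can aggregate large membrane proteins.

Load 30 to 40 µg on a 3-8% Tris-acetate gel with a high-range ladder. A 6% Tris-glycine gel also works, though you will probably lose actin. Transfer is the biggest change from small proteins: use a wet tank and 0.45 µm PVDF, overnight at 30 V and 4°C, with 10% methanol and about 0.02% SDS. Stain the membrane for total protein and the gel with Coomassie to see what stayed behind. Block in 5% milk, start with primary at 1:1000 overnight, and take several exposures so you can measure each band unsaturated.

Jurkat is a convenient positive control, and a knockout or knockdown is the best negative. Check your lines' genotypes, because PEST truncations in lines such as MOLT-4 and HPB-ALL give smaller bands and can remove C-terminal epitopes. To confirm the assignments, treat overnight with a furin inhibitor, which should raise the precursor relative to the 120 kDa band. The activation fragments run just below that band, and 10 µM DAPT overnight will remove the gamma-secretase product.

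If the precursor stays too faint, immunoprecipitate from 0.5 to 1 mg of lysate first. Surface biotinylation is better for asking which form reaches the membrane, and pulse-chase labeling for measuring the rate of cleavage.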